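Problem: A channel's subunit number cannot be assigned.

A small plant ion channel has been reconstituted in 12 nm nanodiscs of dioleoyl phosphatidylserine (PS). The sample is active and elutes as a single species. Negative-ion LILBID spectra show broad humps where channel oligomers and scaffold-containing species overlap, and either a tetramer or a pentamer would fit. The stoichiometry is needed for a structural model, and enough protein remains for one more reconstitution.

Likely cause: Residual lipids are widening the peaks, so the assignment depends on choosing a lipid that comes off.

Remedy: Try dimyristoyl phosphatidylglycerol (PG), which leaves roughly half as much lipid on the scaffold. Phosphatidylcholine (PC) looks attractive because it has no net charge, but it remains heavily attached with either short saturated or dioleoyl chains. Dioleoyl PG is also no improvement on dioleoyl PS.

Before spending the protein, assemble empty discs with the old and new lipids and confirm homogeneity by size exclusion. Disrupt both at the same laser energy. For each scaffold monomer, take the full width at half height in mass units, deduct that of bare scaffold, and divide by the mass of one lipid. Proceed if the count clearly falls. A smaller scaffold can help further, provided the channel fits.

Then reconstitute, confirm activity, and compare the narrowed peaks with the predicted tetramer and pentamer masses. The activity check matters because a new headgroup can alter oligomeric state. These expectations come from empty discs, and specific sites on the channel may hold lipids differently.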